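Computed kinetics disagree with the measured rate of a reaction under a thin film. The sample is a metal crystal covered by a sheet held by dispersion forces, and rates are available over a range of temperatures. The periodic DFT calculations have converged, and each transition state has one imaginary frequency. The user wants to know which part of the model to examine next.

Barriers beneath a loosely held sheet depend on its lateral position, which is rarely known during reaction. One step may change by something like 0.7 eV while another hardly moves, and convergence checks will not reveal this.

Inspect the film constraints. Complete freezing prevents lifting and probably overstates repulsion, while complete relaxation assumes the sheet can slide for every intermediate. Recompute the pathway from the optimized starting structure in two versions. Free the whole film in the first. Hold its atoms at their original x and y in the second, leaving z free. Relax adsorbates and upper metal layers in both, and expect neither to give consistently higher barriers.

Next, check for missing transport steps. Both versions need paths for reactants entering and products leaving through every film layer.

Solve the kinetics separately, then scale forward and reverse constants in pairs to find the influential steps. If both versions miss the measurement similarly, examine those steps, especially entry. If their predictions diverge, report the interval between them.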